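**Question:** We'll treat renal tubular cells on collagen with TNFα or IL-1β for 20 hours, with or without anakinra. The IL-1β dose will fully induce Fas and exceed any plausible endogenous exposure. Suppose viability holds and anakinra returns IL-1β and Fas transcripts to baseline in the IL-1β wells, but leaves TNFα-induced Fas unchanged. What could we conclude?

**Best answer:** An unchanged output under inhibition can deceive if a trickle of activity sustains it. Surplus carrier protein hides yeast peroxisome import defects in a comparable way. With anakinra, a marker can fall tenfold while Fas stays high, probably because Fas needs very little IL-1.

For that to explain your result, enough signal would have to escape the antagonist to induce Fas. Yet Fas itself would be back at baseline against more IL-1 than your cells supply. Take the result at face value and report that it supports Fas induction by TNFα independently of the IL-1 receptor under your conditions.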